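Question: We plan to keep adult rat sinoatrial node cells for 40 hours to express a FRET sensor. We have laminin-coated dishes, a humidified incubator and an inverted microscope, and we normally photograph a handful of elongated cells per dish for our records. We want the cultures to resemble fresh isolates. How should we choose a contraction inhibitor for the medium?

Best answer: Evaporation is a common worry, but your humidified incubator should cover that over two days.

I'd think harder about those photographs, where the observer decides which portion represents the whole. When a specimen is uneven, shifting that portion shifts the answer. On strips that separate blood, for example, plasma cut from beside the red cells yields more protein than plasma farther along. Nobody knows why, but cutting there flatters the entire strip.

Elongated cells are your rich band. If they become rare and you keep seeking them out, a poor supplement will look as good as an effective one.

Mouse node cells in 10 mM butanedione monoxime (BDM) can shorten and round up by 40 hours, as they do without a drug, although a few remain photogenic. By contrast, 20 µM (S)-nitro-blebbistatin can maintain both length and spindle fraction. Ordinary blebbistatin at about 6.5 µM keeps length but loses some spindles, and its fluorescence interferes with FRET. Results vary between labs even in mice, so for rats this is only a suspicion, and doses may not transfer.

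Divide about three isolations among no drug, BDM and a few (S)-nitro-blebbistatin doses, including 20 µM. Image random wide fields at 0 and 40 hours, counting every cell. Choose whichever best retains length, spindle percentage and cells per field, and wash it out before functional measurements.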